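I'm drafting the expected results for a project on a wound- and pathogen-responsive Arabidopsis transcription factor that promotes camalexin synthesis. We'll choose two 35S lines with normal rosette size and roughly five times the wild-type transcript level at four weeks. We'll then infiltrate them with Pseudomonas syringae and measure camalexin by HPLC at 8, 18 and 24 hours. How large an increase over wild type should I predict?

Stunting often confounds defence overexpressors, but choosing normal-sized plants deals with that. What complicates the forecast is that your fivefold figure is a ratio taken before the experiment begins. Such a ratio survives a treatment only if its top and bottom change in proportion, and quantities under separate control need not do so.

Your denominator is a pathogen-responsive native gene, which infection may induce enough to abolish the transcript advantage. A prediction based on fivefold would then be too generous, and similar camalexin levels might persuade you that the factor isn't limiting. The numerator is uncertain as well, and if it rose you could credit a large effect to a modest excess.

I therefore wouldn't promise a number. Despite its constitutive label, 35S can give less, the same or more product within about a day of Pseudomonas infiltration. Findings vary by lab, even with the same plant species and bacterial strain, and the reason hasn't been found. Predict more camalexin on condition that the factor stays in excess, and test that condition.

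Grind the infiltrated leaves from each harvest and share the powder between HPLC and expression assays. Include the 8-hour samples, because the onset of any change is unknown. Collect untreated leaves and matching mocks from wild type and both lines. Quantify RNA and protein with assays that see both sources of the factor, normalising to references you've shown to be steady during infection. Infected over mock gives each line's retention. Infected line over infected wild type is the figure to report beside each camalexin value.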